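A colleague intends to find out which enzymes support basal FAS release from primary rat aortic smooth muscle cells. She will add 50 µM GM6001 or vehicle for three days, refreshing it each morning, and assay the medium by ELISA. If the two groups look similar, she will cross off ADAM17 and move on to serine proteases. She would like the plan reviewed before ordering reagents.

The rule for crossing off ADAM17 needs to change. In unstimulated primary human vascular smooth muscle cells, GM6001 and BB-94 barely reduce soluble FAS, whereas ADAM17 knockdown does reduce it. That finding covers one receptor, one cell type and one dose of each drug, so in rat cells it is a possibility to check. If inhibition is weak, she should proceed as follows.

1. Transduce separate cultures with two independent lentiviral shRNAs against rat ADAM17 and a non-targeting control, at one infectious unit per cell with magnetic assistance.
2. Culture for 48 hours, select in puromycin for 48 hours, and allow 48 hours of recovery. The human-cell dose is 1.2 µg/ml, which she should check on untransduced rat cells.
3. Verify loss of ADAM17 by western blot.
4. Set up replicate knockdown cultures beside controls given 10 µM BB-94 or vehicle. Match solvent, medium changes and timing.
5. After 72 hours, measure FAS in the medium by ELISA and normalize to cell number. A lysate blot is no substitute, since in human cells soluble FAS falls without a detectable rise in cellular FAS.
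6. Assay a known ADAM17 substrate in the same samples. A treatment that fails to suppress it cannot supply a trustworthy negative.

If both shRNAs reduce release clearly more than the drug, the screen has understated ADAM17 dependence, for reasons this comparison cannot reveal. If both approaches work, ADAM17 stays. If only the drug works, she should consider other metalloproteinases, and if neither works, other release routes.

Knockdown is a workable second test, although it has not been shown to beat inhibitors under matched conditions. A claim of cleavage would also require splice-form, vesicle and rescue experiments. I recommend ordering the shRNAs and leaving ADAM17 on the list until they have been tested.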